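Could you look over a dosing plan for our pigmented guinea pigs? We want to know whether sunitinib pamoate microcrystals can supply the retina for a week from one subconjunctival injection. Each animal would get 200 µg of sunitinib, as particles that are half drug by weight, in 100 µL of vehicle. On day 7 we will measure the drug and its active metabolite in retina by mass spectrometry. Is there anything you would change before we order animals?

Start with a pilot that gives the same dose in 5 µL and in your 100 µL, with several guinea pigs at each volume. In albino rats and rabbits, a large bleb of these crystals leaves roughly 5- to 20-fold less in the retina at one week. That is not established for pigmented guinea pigs, but a similar loss could make a useful route look hopeless.

Put 400 µg of particles in each dose, and match the excipient masses too. Suspend them just before injecting, and confirm that equal doses leave the needle. Swab any fluid escaping from the puncture, assay the swabs, and collect retina on day 7.

Substantial drug on a swab shows leakage and calls for less volume or a better seal. Clean swabs count against immediate leakage, although they cannot show that conjunctival vessels removed the drug, which remains only a possible explanation.

If the retinal levels agree closely with little scatter, use the easier volume. If one is clearly higher, run the main experiment with that volume.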